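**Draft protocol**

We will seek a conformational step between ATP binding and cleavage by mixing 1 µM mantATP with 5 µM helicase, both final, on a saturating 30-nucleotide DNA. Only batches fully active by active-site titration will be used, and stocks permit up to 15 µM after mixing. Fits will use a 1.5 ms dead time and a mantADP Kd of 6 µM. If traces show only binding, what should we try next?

**Comments**

Dead enzyme would be the usual suspect, but the titration excludes it. More troubling is that a single intensity represents every form of the nucleotide. A responsive fraction can disappear when measured along with others that stay still or move against it. In trypanosome sequencing, local increases in polyadenylated antisense RNA go unseen in broader libraries, probably diluted by unchanged transcripts.

Here the other fraction actively opposes the signal. Over half of the mantADP will be free and will have lost its enhancement, which could cancel a small conformational rise. The label might also simply be insensitive to the change. Neither possibility justifies removing the step from the model, so proceed as follows.

1. Measure the diphosphate Kd of other analogs with the enzyme-DNA complex, checking dissociation rates by an unlabeled ADP chase.
2. Choose one with a Kd well below the attainable enzyme concentration, provided that its triphosphate is hydrolyzed and binds several times faster than the next step.
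3. Raise enzyme to 15 µM, keeping DNA saturating. A Kd of 1.5 µM then gives about 91% retention.
4. Compare any slow phase with quench-flow cleavage. Equal rates leave their order unresolved.
5. Repeat with identically labeled ATPγS, confirming negligible hydrolysis. A phase that remains supports a change before cleavage.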